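A hasty reader takes a failed rescue to mean that a bacterial small RNA doesn't pair with its messenger. The test mutates the RNA and makes a matching change in the target. But if those bases contact two sites, both contacts break and only one is repaired.

Removing lysines from green fluorescent protein should let stalled copies evade destruction and aggregate in yeast. It also makes the protein scarce, possibly through misfolding, and aggregates go unseen. Each edit has an uncounted casualty.

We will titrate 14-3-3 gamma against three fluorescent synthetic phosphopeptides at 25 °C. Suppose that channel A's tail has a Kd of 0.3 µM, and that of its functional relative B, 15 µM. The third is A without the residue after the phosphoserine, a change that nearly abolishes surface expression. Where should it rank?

Again, one edit is being judged by an outcome with several requirements, so two injuries can pass for one.

| Edit | Intended loss | Additional loss |
|---|---|---|
| RNA mutation | One contact | Second contact |
| Lysine removal | Degradation signal | Possibly folding |
| Tail deletion | 14-3-3 contact | Efficient phosphorylation |

The first two conceal something real. Here, poor phosphorylation conceals surviving affinity, so ranking from the cell result would wrongly put the mutant last.

Expect it to come second. The size has to be learned: this deletion weakens the fully phosphorylated peptide about 3- to 23-fold. Scaling from A gives roughly 1–7 µM, tighter than functional B. Confirm that by titration. If it holds, affinity alone cannot explain the trafficking failure. Measure phosphorylation separately in cells and in a brief kinase reaction, because long incubations hide rate differences.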